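A yeast biologist would naturally assume that replacing GFP's lysines merely prevents its tagging for destruction when it stalls on ribosomes. However, the altered protein also accumulates poorly, possibly because it misfolds, and the expected aggregates go undetected. A removal aimed at one property can cost another.

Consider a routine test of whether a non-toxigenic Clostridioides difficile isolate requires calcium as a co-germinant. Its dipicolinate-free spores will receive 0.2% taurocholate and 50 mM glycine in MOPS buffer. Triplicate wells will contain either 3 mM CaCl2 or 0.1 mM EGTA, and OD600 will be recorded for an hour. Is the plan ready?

The negative control eliminates something that may have several uses, and losing any could stop the process. Chelation corresponds to lysine replacement, and a basal calcium requirement to folding. Whereas the yeast artefact hides an effect, this one would make an optional signal look essential.

In the characterised strain, germination appears to need low-micromolar calcium, probably as a cofactor, far below co-germinant levels. A different isolate and buffer need their own check. First replace the EGTA wells with untreated buffer containing no added calcium; germination there shows that the signal is dispensable. Then titrate 0–50 µM EGTA separately. At the lowest blocking dose, compare no addition, EGTA, equimolar CaCl2 and both. Rescue supports a trace requirement provided that calcium alone does not stimulate.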